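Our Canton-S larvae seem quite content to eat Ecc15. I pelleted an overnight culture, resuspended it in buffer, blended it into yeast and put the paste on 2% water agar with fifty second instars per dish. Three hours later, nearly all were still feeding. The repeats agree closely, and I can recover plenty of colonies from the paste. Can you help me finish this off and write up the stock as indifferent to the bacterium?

Flat counts like these can arise when responsive larvae meet stationary-phase Ecc15 on a plate without nutrients. The cells apparently cannot restart the metabolism that repels larvae using yeast paste alone. Colonies establish only that they are alive, and all your repeats share the same substrate.

Before writing, divide one batch of paste between LB agar and water agar, with uncontaminated yeast on LB as a control. Give the patches 30 minutes, add larvae, and score through 2.5 hours. If most leave only the contaminated LB patch, your plates explain the apparent indifference.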